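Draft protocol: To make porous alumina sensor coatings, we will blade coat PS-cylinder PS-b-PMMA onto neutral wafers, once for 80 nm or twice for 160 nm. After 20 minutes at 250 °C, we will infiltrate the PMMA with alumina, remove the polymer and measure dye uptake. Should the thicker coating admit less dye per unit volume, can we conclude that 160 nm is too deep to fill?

Comments: The thicker specimen gains an interface as well as depth. When self-assembly is faster than mixing across an interface, it can fix a structure that an undivided specimen would never adopt.

Here the PS cylinders become your pores. At 160 nm they stand vertically in one coat but lie flat in two, probably because the coats begin ordering separately. Poor uptake could thus reflect sideways pores, and you would reject a usable thickness.

Two coats can stay different from one thick coat throughout the anneal, so separate layering from depth:

1. Measure thickness after each pass to see whether the first coat survives.
2. Add a 160 nm film made in one pass.
3. Compare cross-sections of all three, to see how a thin layer orders and what stacking changes.
4. Judge the depth limit only from coatings with matching pore orientation.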